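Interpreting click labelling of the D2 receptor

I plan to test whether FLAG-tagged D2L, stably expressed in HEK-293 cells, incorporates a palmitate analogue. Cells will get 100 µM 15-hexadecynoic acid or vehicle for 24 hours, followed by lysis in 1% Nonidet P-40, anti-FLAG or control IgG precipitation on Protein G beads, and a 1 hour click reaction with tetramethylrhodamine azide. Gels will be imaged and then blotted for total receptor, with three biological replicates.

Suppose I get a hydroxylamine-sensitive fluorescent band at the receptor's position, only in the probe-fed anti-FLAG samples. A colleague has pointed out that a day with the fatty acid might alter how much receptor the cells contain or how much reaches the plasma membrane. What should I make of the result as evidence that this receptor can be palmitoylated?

I'd start with what the band requires. Dependence on the probe argues against nonspecific dye attachment, absence from the IgG precipitate argues against material simply sticking to the beads, and hydroxylamine sensitivity points to a thioester, assuming neutral treatment and no loss of receptor on the blot. Together, those are what I'd expect from S-acylation of cysteine.

Could a day with 100 µM fatty acid change receptor abundance or trafficking? It could, since that is a real lipid load. But for this to overturn my reading, it would have to produce a fluorescent, hydroxylamine-sensitive band without the receptor being acylated. More receptor, or more at the surface, only changes how much is available to label. Even a twofold shift would alter the brightness without explaining away the attachment. My total receptor blot will reveal any large difference in recovery, and detergent lysis samples both internal and surface pools. The concern would matter if I were claiming a native level of palmitoylation, or a role in surface delivery.

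I also wonder whether the label could belong to a co-precipitating protein, since Nonidet P-40 can preserve interactions and some G protein alpha subunits are palmitoylated. That partner would have to survive the washes and run at the receptor's position. Alpha subunits run at roughly 40 to 45 kDa, generally below D2L and well below its mature glycosylated forms, so fluorescence that follows the receptor's blot pattern makes this unlikely.

I would therefore take the result as good evidence that D2L can be palmitoylated, in the sense of incorporating a palmitate analogue through a thioester in these HEK-293 cells. My colleague's point doesn't weaken that conclusion or require a change of plan. I'd report fluorescence alongside total receptor, leaving the modified cysteine, the fraction modified and the situation in neurons as separate questions.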